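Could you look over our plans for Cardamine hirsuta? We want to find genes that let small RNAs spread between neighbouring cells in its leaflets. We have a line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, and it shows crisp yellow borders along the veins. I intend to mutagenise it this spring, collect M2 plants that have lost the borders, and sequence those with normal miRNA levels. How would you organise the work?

I would rebuild the reporter before treating any seed. RNA made in companion cells enters the phloem of older leaves, mostly through primary plasmodesmata, and unloads in young ones. Your yellow borders could therefore survive a serious defect in secondary plasmodesmata, the channels added across existing walls.

1. Put the miRNA under the ATML1 promoter and confirm that expression is epidermal in Cardamine. This change matters most. The epidermis has little chlorophyll, so yellowing requires passage through secondary plasmodesmata into the mesophyll.
2. Compare several single-locus lines for pale blades with green veins. Higher doses also stunt plants, so take a clearly bleached one that sets seed.
3. Express tagged P19, which traps small RNA duplexes, from a mesophyll promoter such as CA1. It should reduce bleaching, while a binding-defective version should not.
4. Collect M2 plants with partly greener blades, comparing chlorotic area divided by rosette area with the parent. Full recovery is unlikely, because enzymes are redundant and severe channel defects are lethal.
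5. Drop your requirement for normal miRNA levels, since movement mutants can have less. Divide mesophyll miRNA by epidermal miRNA, and pursue candidates whose ratio falls below the parent's. A hemizygous reporter makes a useful low-dose control.
6. Require unchanged AGO1 loading. Ideally, SULPHUR mRNA will stay at parental levels in isolated epidermis while rising in whole leaves.
7. Immunoprecipitate mesophyll P19 and look for less captured miRNA relative to miR159, which shows that less is arriving.
8. Follow carboxyfluorescein from the upper to the lower leaf surface, since hits may affect general trafficking. Count plasmodesmata between layers, because counts within a layer mix both types.

Keep candidates even if grafts behave normally, as a defect can be confined to one interface. The design rests on limited Arabidopsis evidence, so make sure step 3 works in your species before committing greenhouse space.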